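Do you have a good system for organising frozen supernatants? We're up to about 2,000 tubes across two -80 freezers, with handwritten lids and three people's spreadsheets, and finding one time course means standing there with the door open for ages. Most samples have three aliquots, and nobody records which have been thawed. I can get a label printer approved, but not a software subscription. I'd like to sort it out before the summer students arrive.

I'd use one shared spreadsheet, a unique number for every tube and a fixed address for every box. That is plenty for 2,000 tubes.

1. Get a thermal transfer printer with resin ribbon and cryogenic labels, including some made for applying to already frozen tubes, since ordinary cryolabels often won't stick to those. A cheap USB 2D scanner saves typing.
2. Give each aliquot its own row, with tube ID, sample ID, experiment, condition, time point, date, owner, box, position, thaw count and status. Use dropdowns and never reuse IDs. Keep each box's freezer, shelf and rack on a second tab, so moving it takes one edit.
3. Print the ID, a barcode, a short description and aliquot letter A, B or C on each label.
4. Keep each time course together, in order, in gridded boxes numbered on both base and lid. Put A and B in one freezer and C in the other, as insurance against a failure.
5. Always use A first, and dot the lid at every thaw, which survives a forgotten spreadsheet update. Record existing tubes as having unknown thaw history.
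6. Start with all new samples now. For the backlog, merge the three spreadsheets, agree what can be discarded and make the originals read-only. Then work in pairs, one box at a time on dry ice, with one person handling and the other recording. You have roughly 25 boxes' worth, so allow several afternoons and do active projects first.

If time runs short, just number the old boxes and record their contents, relabelling tubes as you use them. If you later need permissions and an audit trail, eLabFTW is free, provided someone can host it.

For the students, put a map and a short set of rules on each door, and have them look up positions before opening it. Ask a colleague to find one time course using only the sheet before they arrive, which will quickly expose any gaps.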